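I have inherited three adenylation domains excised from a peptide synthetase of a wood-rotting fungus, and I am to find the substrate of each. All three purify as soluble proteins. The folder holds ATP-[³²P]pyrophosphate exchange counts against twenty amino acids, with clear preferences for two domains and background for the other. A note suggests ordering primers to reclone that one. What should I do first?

Rescreen the silent domain by hydroxylamine trapping before recloning it. Exchange requires adenylation to run backwards, so a working enzyme can look dead, whereas trapping needs only the forward reaction. How often this happens is unknown, but I can check overnight.

For every panel member, I'll incubate 300 µL containing 10 µM enzyme, 5 mM amino acid, 10 mM ATP, 15 mM MgCl₂, 150 mM hydroxylamine and 75 mM Tris, all at pH 8, for 16 hours at 30 °C. I'll add one volume of 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid in 0.7 M HCl, spin, and read at 540 nm against matching no-enzyme blanks. The strongest signal clearly above the no-amino-acid control is my candidate.

Confirmation needs the intact mass of a loaded construct carrying its phosphopantetheinylated thiolation domain. I'll limit amino acid and ATP to about two equivalents, since excess can attach several residues and hide the single shift of amino acid mass minus 18.01 Da. I'll question the construct or panel only if trapping also fails.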